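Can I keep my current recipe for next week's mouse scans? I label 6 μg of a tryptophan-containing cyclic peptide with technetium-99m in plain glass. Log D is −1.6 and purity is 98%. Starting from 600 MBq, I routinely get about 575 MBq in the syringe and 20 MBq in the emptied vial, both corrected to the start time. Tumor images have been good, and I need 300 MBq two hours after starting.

Keep the recipe and the vial you have. A few micrograms of peptide with hydrophobic residues can leave most of the activity on untreated glass, even with a negative log D, and that is when silanized vials and a little more peptide help. Your syringe and vial readings show that about 96% comes out, so your peptide is not sticking appreciably. Just apply purity and decay as usual: 575 × 0.98 × 0.79 gives about 445 MBq at two hours, comfortably above what you need.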